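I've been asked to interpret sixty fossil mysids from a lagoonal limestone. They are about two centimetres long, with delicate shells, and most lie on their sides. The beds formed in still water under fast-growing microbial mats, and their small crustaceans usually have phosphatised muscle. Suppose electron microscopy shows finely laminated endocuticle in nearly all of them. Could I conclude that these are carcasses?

The argument would be that a moulting animal resorbs its inner cuticle, so intact layers mean a dead body. But that test comes from thick-shelled lobsters, and I'd be using it on animals that differ in the very structure it reads.

A rule carries along the habits of whatever it was worked out on. Chemists expect a certain NMR signal to move one way when a molecular ring slides along its thread. Attach a porphyrin to the ring and the signal moves the other way, probably because the molecule folds, so a successful switch can look like a failure.

My hidden assumption is lobster-like resorption. If mysids shed their layers intact, I'd count cast skins as deaths. Moults of thin-shelled fossil prawns can keep even the fine inner laminae, though few have been examined. For mysids it's only a suspicion, but I couldn't write "probable carcass" yet.

I'll search each body under visible and 365 nm ultraviolet light, remembering that cuticle glows too. Muscle means carcass. A well-exposed body whose spectra show only cuticle means moult, especially if the carapace alone is missing. The rest stay indeterminate. Then I'll compare cuticle between those groups, and drop lamination if the moults have it too.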